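Dear student,

A hasty reader assumes that proteasome activity surviving the inhibitor PR-957 cannot belong to its target subunit, β5i. Yet one β5i-containing subtype needs extra inhibitor, possibly because a neighbouring subunit alters the site. A dose set on the sensitive subtype therefore undercounts β5i. Whenever the easiest case sets the conditions, harder cases risk being missed.

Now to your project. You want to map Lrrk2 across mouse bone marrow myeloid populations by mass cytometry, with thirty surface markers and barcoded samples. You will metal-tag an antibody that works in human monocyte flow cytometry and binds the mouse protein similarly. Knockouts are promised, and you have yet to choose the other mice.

Your confidence likewise rests on a favourable case, which says little about targets nearer the detection limit. Human monocytes stand where the sensitive subtype stood. In culture, mouse macrophages contain some 80% less LRRK2 than human ones, and that is probably why fluorescence cytometry can fail to tell wild type from knockout. Your instrument and tissue may behave differently, but I suspect that your map would call expressing populations negative.

The proteasome remedy is to adjust the dose, whereas extra antibody or a different clone may not rescue scarce protein. Order the BAC transgenic line JAX 012466, in which Lrrk2's own promoter drives unmutated mouse protein to about human levels in macrophages. Barcode transgenic, littermate and knockout marrow into one pilot. If transgenics alone separate, map those, subtracting knockout medians population by population and declaring the overexpression. If neither separates from knockouts, troubleshoot the tagging and staining before ordering a cohort.

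Yours warmly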